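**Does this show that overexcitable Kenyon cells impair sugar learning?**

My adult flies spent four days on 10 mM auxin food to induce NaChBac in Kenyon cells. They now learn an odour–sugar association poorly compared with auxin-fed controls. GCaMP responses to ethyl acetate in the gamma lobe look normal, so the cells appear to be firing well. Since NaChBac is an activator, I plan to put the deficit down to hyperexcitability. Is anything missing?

You may have nearly silenced those cells. By four days, their axonal calcium can look normal even though NaChBac has almost eliminated spiking.

Patch about ten somata per group in vivo after the same auxin treatment. Holding near −60 mV, give one-second steps from −40 to +100 pA, 10 pA apart. Count narrow spikes only, setting aside plateaus longer than 100 ms. Fewer spikes than controls at equal current would overturn your interpretation. If you cannot patch, compare mean odour ΔF/F across all cell bodies without selecting responders.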